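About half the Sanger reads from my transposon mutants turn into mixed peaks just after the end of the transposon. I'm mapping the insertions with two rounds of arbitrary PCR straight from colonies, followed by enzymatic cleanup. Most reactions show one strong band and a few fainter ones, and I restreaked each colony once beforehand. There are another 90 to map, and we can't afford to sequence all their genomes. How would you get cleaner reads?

A read that turns mixed right at the junction usually means you are sequencing two different flanks. The faint bands are less likely to be responsible, because arbitrary products from one insertion share the same flank and should agree until the shortest ends. Start by reading the overlapping peaks in a few bad traces and comparing them with the delivery plasmid sequence next to the transposon.

If one sequence matches, you have leftover donor or a retained or integrated plasmid, which is my first suspect. Confirm this with a backbone PCR or by patching for the backbone marker. Restreak with counterselection to remove donor, cure the plasmid if it can replicate, and set aside integrants.

If both sequences are genomic, check that your nested and sequencing primers bind only once in the transposon. A primer in the inverted repeats reads out of both ends, so move it into unique sequence, ideally 70 to 150 bases from the junction.

Otherwise, you have mixed colonies or double insertions. Restreak four bad mutants on selection and map two or three isolated colonies from each. Clean reads mean the originals were mixed, so give the rest another streak. Persistently mixed reads suggest two insertions, which you can confirm with a transposon primer and a primer in each candidate flank.

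For the remaining 90, I would restreak once more, drop any that carry backbone, use diluted boiled lysate as template, and dilute the first round about 1:50 into the second. Sequence with a further nested primer. For stubborn ones, gel-purify the strong band or change the arbitrary primer, either of which often isolates one junction, though a clean read then won't rule out a second insertion. Inverse PCR or inexpensive nanopore sequencing of the PCR product is the fallback.

Try your existing traces first, too. About 20 to 25 readable bases of flank will usually place a bacterial insertion.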